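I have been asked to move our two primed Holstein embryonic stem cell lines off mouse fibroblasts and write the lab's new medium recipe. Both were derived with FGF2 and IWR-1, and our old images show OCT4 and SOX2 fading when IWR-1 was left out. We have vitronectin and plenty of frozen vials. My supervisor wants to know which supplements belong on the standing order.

Those images only tell me what the cells need on feeders. IWR-1 probably counters WNT from the fibroblasts, so the requirement may leave with them.

First I need a reference culture on vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Essential 6 and knockout serum replacement would be poor substitutes. I will split 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632. A monolayer is normal here.

The deciding step is to carry both adapted lines in four arms for four to five passages, then compare growth, OCT4 and SOX2.

- IWR-1 alone should maintain both markers.
- Medium with neither compound should do the same.
- The WNT activator CHIR99021 alone, at 3 µM, should abolish them.
- The two compounds together should preserve them.

That pattern would mean the cells still respond to WNT but normally meet too little to matter. Withdrawal on feeders will run alongside as my positive control. Other labs have had mixed results, so I need to see this in our lines. If markers fade with neither compound, I will keep IWR-1 and look for leftover feeders or endogenous WNT activity.

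Next I will remove each growth factor separately. I expect death after about two passages without FGF2, and differentiation without Activin A. TGFβ1 at 3 ng/mL will not replace Activin A, though more might.

Support for omitting IWR-1 is only short term. Before dropping it permanently, I will verify stability beyond 30 passages, karyotype and differentiation capacity. It stays on the order for derivation and feeder cultures.

Finally, feeder WNT is an inference, since the substrate and Activin A change too. To test it, I would match Activin A across conditions and try feeder-conditioned medium with and without IWR-1.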